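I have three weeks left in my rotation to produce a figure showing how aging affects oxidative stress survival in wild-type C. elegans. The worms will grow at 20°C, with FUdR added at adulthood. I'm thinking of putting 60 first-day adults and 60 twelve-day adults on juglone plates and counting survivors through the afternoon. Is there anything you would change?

The usual young-versus-old pair assumes a steady decline, and on juglone it gives a backward answer. Under your conditions, resistance peaks around day 3, and first-day adults are more sensitive than twelve-day adults. Your figure would hide the loss you want to show.

Start your oldest cohort now, and stagger the rest so that days 1, 3, 5, 8 and 12 coincide. For each age and assay, use three biological replicates of 20 worms. Count survivors hourly on fresh 240 µM juglone. Alongside, run 37°C heat, scored hourly for 8 hours, and 2 mM paraquat with 25 µM FUdR, scored daily, arranging for a labmate to finish those counts. Add days 1 and 2 without FUdR for juglone and heat, since FUdR can improve heat survival.

Use repeated measures ANOVA for hourly counts and a log-rank test for paraquat. Labs differ in their results, so check where each of your curves tops out. Plot all five ages, and quote the juglone decline from your highest point, most likely day 3.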